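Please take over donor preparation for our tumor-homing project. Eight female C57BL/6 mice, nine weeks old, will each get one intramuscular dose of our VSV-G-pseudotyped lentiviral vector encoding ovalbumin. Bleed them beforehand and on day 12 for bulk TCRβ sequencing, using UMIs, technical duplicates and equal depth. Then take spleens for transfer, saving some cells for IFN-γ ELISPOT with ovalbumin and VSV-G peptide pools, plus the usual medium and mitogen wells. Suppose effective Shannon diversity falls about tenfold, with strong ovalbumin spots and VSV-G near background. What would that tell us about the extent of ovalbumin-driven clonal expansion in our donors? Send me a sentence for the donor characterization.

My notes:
A tenfold fall in effective diversity would mean that expanded clones occupy a substantial share of the blood repertoire. Could that be technical? UMIs, duplicates and equal depth deal with most amplification and sampling artifacts, and each mouse is its own baseline. Twelve days of aging or one small earlier bleed should do little to a young adult's repertoire. I'd believe the expansion.

Assigning it to ovalbumin is harder. Strong spots establish that reactive cells exist, but they count IFN-γ secretors in spleen, whereas sequencing counts receptors in blood, and nothing links a spot to a sequence. The attribution would rest on elimination, with the quiet VSV-G wells standing for everything else in the syringe.

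So what am I injecting? The particles carry abundant Gag, along with Pol products. They presumably budded from human 293T cells, taking human membrane proteins with them, and ordinary concentration also brings along vesicles, debris and bovine serum proteins if serum was used. I haven't been told how this lot was purified. All of that is foreign to a mouse and arrives in particulate form suited to priming. VSV-G peptides test none of it, and a weak response to one protein on the H-2b background says little about the others. Medium and mitogen wells only show that the assay works.

Ovalbumin could still dominate, since it is expressed after transduction and SIINFEKL is a strong epitope in these mice. But there is a real risk that many expanded clones recognize something else, and I wouldn't want them called ovalbumin-specific when they turn up in tumors. I'm quite sure these measurements cannot apportion the expansion, so I'll keep the preparation as planned and limit the claim.

If the results come out that way, I'll send this: “Immunized donors showed an approximately tenfold fall in effective blood TCRβ diversity and a strong splenic ovalbumin-specific IFN-γ response; the share of clonal expansion due to ovalbumin, as opposed to vector, producer-cell or serum antigens, was not determined.”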